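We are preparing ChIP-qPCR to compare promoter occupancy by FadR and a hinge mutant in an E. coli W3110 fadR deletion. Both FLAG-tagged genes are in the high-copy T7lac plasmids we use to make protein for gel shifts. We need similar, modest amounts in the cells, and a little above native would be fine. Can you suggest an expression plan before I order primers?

Hold the cloning primers until you have blotted an IPTG series. Although W3110 lacks T7 polymerase, plasmids like yours can provide inducible protein above native levels, making replacement vectors unnecessary.

Test both at 0, 3, 5, 10, 15, 100 and 1000 µM, harvesting at your crosslinking density. Normalize FLAG signal to total protein and perform ChIP at low doses that equalize the bands, with dose-matched empty-vector controls. An identically tagged chromosomal copy provides the native benchmark. Precedent is limited, so reclone if expression is missing or unresponsive.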